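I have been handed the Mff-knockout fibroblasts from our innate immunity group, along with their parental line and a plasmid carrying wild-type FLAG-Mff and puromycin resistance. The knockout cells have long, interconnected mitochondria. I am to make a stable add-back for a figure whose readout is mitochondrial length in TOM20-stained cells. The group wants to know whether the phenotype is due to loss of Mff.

A stable wild-type Mff line makes me pause, because such lines can accumulate excess phosphorylation at serine 146, the AMPK site. That matters when the aim is to recover MAVS-dependent IFN-β induction. The protein is present and fission returns, yet interferon can stay low. For that purpose I would use transient wild type or stable S146A, and I would check the ratio of phosphorylated to total Mff.

This figure measures mitochondrial length, however. Phosphorylated Mff promotes fission, so the modification does not stand in the way of my rescue. Shape is the very function being tested. S146A would actually be a poor choice, since it gives no obvious fission. I will make the ordinary wild-type line.

1. I will verify the insert and run a puromycin kill curve on the knockout cells.
2. I will transfect them with either FLAG-Mff or the same amount of empty vector.
3. After a day or two I will start selection and continue for roughly ten days, making sure that an untransfected dish dies completely. I will keep pools to limit clonal quirks.
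4. I will blot for total Mff beside parental cells and stain for FLAG to confirm that the protein reaches mitochondria. Heavy overexpression could fragment the network beyond normal.
5. I will plate parental, vector and add-back cells at equal density in fresh medium without puromycin, then fix and stain them together for TOM20.
6. I will image with identical settings and measure length with the sample labels hidden, repeating on independent days and treating each day as a replicate.

If the add-back shortens mitochondria toward parental length while the vector pool stays elongated, I will report that Mff rescues the fission defect. Expression and morphology are enough for that claim, so I can start the kill curve today.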